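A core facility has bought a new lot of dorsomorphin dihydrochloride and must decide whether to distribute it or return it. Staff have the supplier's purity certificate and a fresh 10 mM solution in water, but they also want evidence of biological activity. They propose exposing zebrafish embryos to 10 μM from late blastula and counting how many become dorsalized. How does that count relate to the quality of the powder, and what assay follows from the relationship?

1. Begin with what is counted. BMP specifies ventral fates, so an embryo becomes dorsalized when enough inhibitor reaches its cells.

2. Write that exposure schematically as E = C × p × a. Here C is the nominal bath concentration, p is the active fraction of the powder, and a represents access to the cells during the sensitive period.

3. The facility knows C and wants to judge p, but the phenotype reflects the whole product. Poor access and poor powder therefore look alike, however many embryos are counted.

4. Consider what could lower a. Eggs come enclosed in chorions, and this salt, at this dose and stage, reportedly dorsalizes much less when they remain. Restricted access is the likely explanation, although it is untested. Dosing eggs as collected could thus condemn a good lot.

5. It follows that the chorions must come off before the drug goes in. At about 3 hours, expose test and control embryos to 0.5 mg/mL pronase. Stop when gentle swirling collapses the first chorions, and give three E3 washes.

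6. Injury would confuse the count, so move the embryos submerged in a wide, fire-polished pipette and house them on 1% agarose. Keep that layer thin so that it dilutes the drug little.

7. Now fix C. At 4–4.3 hours, put about 30 embryos into 5 mL of E3 plus 5 μL of stock. Set up a water control and, if available, a trusted lot. Keep all dishes dark at 28°C.

8. Score elongation at early somite stages and tail defects at one day. Active material should give moderate dorsalization, so do not demand complete loss of ventral tissue. Failure beside a working reference now points to the new lot or its stock.

9. Finally, test the premise, since step 4 rests on unquantified work from one laboratory. Add intact siblings with drug and with water, and compare frequency and severity. The argument establishes nothing about free-base dorsomorphin in DMSO or other inhibitors.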